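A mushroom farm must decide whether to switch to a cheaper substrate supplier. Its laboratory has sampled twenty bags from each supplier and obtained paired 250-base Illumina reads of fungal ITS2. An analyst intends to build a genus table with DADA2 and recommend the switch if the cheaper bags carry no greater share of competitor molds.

**Question 1. How could routine processing make moldy bags look acceptable?**

In certain fungi, including the green mold Trichoderma, base quality can crash partway through the forward read. DADA2's truncQ=2 removes almost none of the bad sequence, so those pairs are discarded during filtering or merging. A dominant competitor can then appear absent while everything else is inflated. Relaxing maxEE is unlikely to help, since the faulty ends still obstruct merging.

**Question 2. What should happen before the suppliers are compared?**

Remove primers and read-through, then apply Trimmomatic's SLIDINGWINDOW:5:20 in paired-end mode to all bags. Each read is cut where its five-base mean quality first falls below 20. Filter intact pairs with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, then learn errors, denoise and merge.

**Question 3. What would make the recommendation trustworthy?**

How many fungi behave this way is unknown, so compare each bag's retention and genus counts with and without trimming. Confirm that long amplicons still overlap by 12 bases, and check the table against visible growth and a mock community of expected molds.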